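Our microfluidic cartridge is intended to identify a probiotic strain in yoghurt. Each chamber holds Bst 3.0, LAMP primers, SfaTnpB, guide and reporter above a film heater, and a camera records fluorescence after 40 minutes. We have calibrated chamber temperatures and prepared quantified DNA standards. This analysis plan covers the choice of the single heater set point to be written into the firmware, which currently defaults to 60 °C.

Cartridges will be compared at two-degree spacings from 54 down to 42 °C. Each chamber is a one-pot reaction, where sustained reporter cleavage makes even gel-invisible amplification sufficient. The optimum may thus sit beneath both conventional LAMP temperatures and the nuclease's own heat limit.

We will reduce any inhibitory primers and polymerase, then select by the lowest standard consistently detected above negative blank chambers, disregarding DNA yield. About 48 °C is plausible, but that estimate may not transfer to cartridges, so yoghurt extracts and related strains will be cross-checked by qPCR.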